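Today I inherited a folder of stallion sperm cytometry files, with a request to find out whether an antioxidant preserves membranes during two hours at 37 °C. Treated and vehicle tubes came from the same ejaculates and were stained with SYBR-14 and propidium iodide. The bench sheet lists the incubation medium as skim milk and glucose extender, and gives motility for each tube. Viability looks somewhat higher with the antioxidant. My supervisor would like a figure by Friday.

My first question is whether the gated cells represent each tube. They wouldn't if this were a capacitating incubation, where moving sperm bind to one another and get excluded as aggregates. There, an additive can seem to improve survival merely by stopping sperm swimming and releasing them into the gate. I would need fresh samples, labeled with fixable dye, fixed and then dissociated.

But the sheet says skim milk and glucose. That extender doesn't promote such agglutination, so the existing files are suitable and I'll analyze them normally.

I'll remove debris, select single sperm and use the same fluorescence boundaries throughout. Membrane integrity will be the SYBR-14-positive, propidium-negative count divided by all gated sperm, multiplied by 100. Then I'll subtract vehicle from antioxidant for each ejaculate and estimate the mean difference with a confidence interval, allowing for repeated collections from any stallion.

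Friday's figure will show the paired values, with motility in a neighboring panel. If the difference holds up, I'll describe it as better membrane preservation under these conditions.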